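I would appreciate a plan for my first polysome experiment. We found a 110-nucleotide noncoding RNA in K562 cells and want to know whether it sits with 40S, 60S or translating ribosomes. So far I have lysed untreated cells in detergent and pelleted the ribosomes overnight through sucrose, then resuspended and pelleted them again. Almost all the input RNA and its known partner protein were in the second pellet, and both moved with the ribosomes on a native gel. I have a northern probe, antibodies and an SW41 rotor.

Your RNA and its partner stayed with the ribosomes through lysis, two spins and a gel, with nothing added to hold them there. That is more handling than a polysome gradient involves. When a small RNA turns up in light fractions, away from its partners, I suspect a labile complex and titrate formaldehyde to around 2%, with sonication to break the fixed cells. Your complex is already stable, so use a standard native gradient. Fixing it would blur the very peaks you want to tell apart.

1. Grow about 20 million cells per gradient to mid-log phase. Give them cycloheximide at 100 µg/mL for 5 minutes, and include it in every later solution.
2. Spin the cells down and rinse them twice with ice-cold PBS.
3. Lyse them on ice in about 0.5 mL of the buffer you used before, making sure it contains magnesium, DTT, and RNase and protease inhibitors.
4. Remove debris at about 12,000 × g for 10 minutes at 4°C, and save a tenth of the supernatant as input.
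5. Load the rest onto 10–50% sucrose made in matching salts, and run your rotor cold at 36,000 rpm for about two and a half hours.
6. Collect around 20 fractions with continuous absorbance monitoring, so that the subunits fall into different tubes.
7. Split each fraction. Add a constant amount of spike-in to one half, extract it and run your northern. Blot the other half for the partner and for one protein from each ribosomal subunit.
8. Correct for spike-in recovery, then plot each fraction's target signal as a percentage of the total. Repeat with two more cultures.

Should you see signal in the polysome region, run a parallel lysate treated with about 30 mM EDTA on a magnesium-free gradient. Ribosome-bound RNA should move to lighter fractions as the polysomes come apart. You can then report which particles the RNA comigrates with directly from the native profiles.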